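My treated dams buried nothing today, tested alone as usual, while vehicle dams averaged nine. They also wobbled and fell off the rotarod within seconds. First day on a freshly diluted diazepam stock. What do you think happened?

My best bet is a diazepam overdose from a dilution error. Wobbling and immediate falls indicate motor impairment, so today's zeros can't be read as an anxiolytic effect.

Keep the dams warm, with food and water within reach, and monitor them until they walk normally. Check that the pups are warm and have milk spots, as diazepam passes into milk. Tell the vet today, immediately if breathing is slow or a dam is hard to rouse.

Then check these in order:

1. The solution may be too concentrated. For 1 mg/kg at 10 mL/kg you need 0.1 mg/mL, a fiftyfold dilution of a 5 mg/mL ampoule. Have someone recalculate independently from the source label.
2. The injection volume may be wrong, especially if the concentration changed. Compare the recorded volumes with body weights.
3. The dilution may have carried extra solvent or precipitated, giving uneven doses. Look for crystals and confirm that the vehicle matched.

Set the suspect solution aside for assay, make a fresh one and try it in a few nonbreeding females, with a rotarod check at your usual interval. If a verified dose still impairs your dams, step down to 0.25 to 0.5 mg/kg. Record today's run as a suspected dosing error.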